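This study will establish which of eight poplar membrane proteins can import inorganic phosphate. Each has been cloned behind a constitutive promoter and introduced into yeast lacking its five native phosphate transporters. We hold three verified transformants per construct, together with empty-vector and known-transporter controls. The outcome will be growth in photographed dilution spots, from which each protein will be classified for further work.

No protein will be classed as inactive from phosphate-only plates, since a weak transporter may be unable to feed the cell unaided. We will sustain precultures with 1 mM glycerol-3-phosphate (G3P), then wash, starve for four hours and spot onto paired phosphate series (0, 0.1, 1 and 10 mM), one containing 1 mM G3P for basal growth. Scores will be relative to the same plate's empty vector. Rescue without G3P will count most strongly. A phosphate-dependent advantage confined to G3P plates will count as provisional weak activity, pending radiolabeled uptake, because this approach has had little testing.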